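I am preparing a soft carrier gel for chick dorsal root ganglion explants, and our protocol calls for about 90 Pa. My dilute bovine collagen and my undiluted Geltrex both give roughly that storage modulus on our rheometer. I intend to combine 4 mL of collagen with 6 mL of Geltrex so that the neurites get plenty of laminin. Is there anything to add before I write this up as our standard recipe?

Test a small batch first, because that recipe will probably come out well under 90 Pa. It leaves collagen at 40% strength and Geltrex at 60%, and each network loses stiffness more than proportionally. Basement membrane extract may also leave collagen fibrils shorter and less connected.

For a rough forecast, use G′ = Gc(1−f)^a + Ge·f^b, where Gc and Ge are the pure moduli and f is the Geltrex fraction. Provisional exponents of two give 90 × 0.16 + 90 × 0.36, or about half your target. This formula is unvalidated. You can obtain your own exponents from log-log fits to each material's dilution series.

Try 25% Geltrex, where stiffness is likeliest to hold, alongside your 60% recipe, which lies in the 50–75% range where softening is expected. Those ranges have little support across different collagens and extracts, so measure three gels of each from one lot. Polymerise them on the plate for 30 minutes at 37 °C, then read at 1 Hz and 1% strain.

If you need 60% Geltrex, use collagen stock 2.5 times as concentrated and remeasure, since you could then overshoot.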